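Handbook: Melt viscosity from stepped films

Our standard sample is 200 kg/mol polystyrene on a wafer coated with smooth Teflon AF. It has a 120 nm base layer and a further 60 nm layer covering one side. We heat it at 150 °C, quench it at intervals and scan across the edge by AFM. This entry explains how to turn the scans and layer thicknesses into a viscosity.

A shallow step's broadening reveals only the combined effect of viscosity and sliding at the substrate, so a good fit cannot reliably separate them. On this coating, sliding carries most of the flow.

1. Estimate the slip length b, because the customary few tens of nanometres applies only to short chains. Use 1/b = 1/b_ideal + 1/b*, with b_ideal = aN[1 + (N/Ne)²] and b* = aNe/n. N is molar mass divided by 104 g/mol, monomer size a is 0.3 nm, entanglement length Ne is 517 monomers, and adsorption parameter n is 0.45. Keep this Ne, since n was fitted with it. Our polymer gives 330 nm, on the 300–350 nm plateau reached above roughly 100 kg/mol. Dewetting values would be far too large.

2. Calculate the speed-up F ≈ 1 + 3b/h₀, where h₀ is the base thickness plus half the step. With h₀ = 150 nm, F is about 7.6. Divide no-slip annealing times by this factor. A no-slip fit would underestimate viscosity by the same factor.

3. Anneal an identical film on bare silicon alongside the sample. Fit it with b = 0 in ∂h/∂t = −(v/3) ∂/∂x[(h³ + 3bh²) ∂³h/∂x³]. Surface tension divided by v is the viscosity to report.

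4. Fix v and the measured thicknesses, then fit only b to the coated sample numerically. This isolates the coating's contribution.

5. Confirm that successive profiles collapse against x/t^(1/4) and that another thickness gives the same b. The equation formally assumes b is much smaller than h, so your value could be up to about 30% low. If the collapse fails after the initial transient, consider a strong-slip model.

6. Recalibrate for other materials or outside 8–373 kg/mol, 120–160 °C and shear rates around 10⁻⁶–10⁻⁵ s⁻¹. The plateau is attributed to adsorbed chains, which have not been directly observed, and it should fail in faster flows.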